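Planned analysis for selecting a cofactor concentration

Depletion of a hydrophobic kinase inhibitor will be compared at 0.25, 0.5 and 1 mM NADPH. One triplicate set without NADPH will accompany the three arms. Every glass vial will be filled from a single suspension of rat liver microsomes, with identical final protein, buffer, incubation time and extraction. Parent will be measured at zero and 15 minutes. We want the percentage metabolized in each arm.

Use the one no-NADPH set as the baseline for all three arms. Sharing a control becomes misleading when it crosses microsome preparations, whose non-metabolic losses of hydrophobic drug can differ enough to mimic turnover. Here every vial receives the same suspension, so the control already matches each arm.

Percent depletion will be calculated as usual: 100 × (mean parent without NADPH − mean parent in the arm) / starting parent. We will report each value with its replicate variability and compare the arms directly. No additional no-NADPH sets are needed.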